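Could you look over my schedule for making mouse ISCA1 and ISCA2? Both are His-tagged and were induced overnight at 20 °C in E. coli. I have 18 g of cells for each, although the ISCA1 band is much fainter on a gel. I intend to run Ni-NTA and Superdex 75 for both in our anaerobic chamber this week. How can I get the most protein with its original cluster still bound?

Keep ISCA2 in the chamber, where it purifies well, but start ISCA1 in air, in the cold. Tagged ISCA1 can drop out of solution anaerobically, whereas bench preparations can retain close to one transferable [2Fe–2S] per dimer. Not every lab finds the same, so check with a pilot.

Take two equal portions of the ISCA1 pellet through the same buffers, one in each atmosphere. Overlay their UV-visible spectra first, looking for bands at 320 and 420 nm. This matters because oxygen can alter cluster type or attachment without emptying the protein.

Different spectra mean you should favor the chamber. Matching spectra let you choose on recovery: multiply moles of soluble monomer by the lesser of iron and sulfide per monomer, then halve it. If the bench alone yields protein, verify the cluster independently, for instance by Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cells. Expect [2Fe–2S].

Avoid stripping ISCA1, since the apoprotein is unstable, and bring both proteins into the chamber for transfer assays.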